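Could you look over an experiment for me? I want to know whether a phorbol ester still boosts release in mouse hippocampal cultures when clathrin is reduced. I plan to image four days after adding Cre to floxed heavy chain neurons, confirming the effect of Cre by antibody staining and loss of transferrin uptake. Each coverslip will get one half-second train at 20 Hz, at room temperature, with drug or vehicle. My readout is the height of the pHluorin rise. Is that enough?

Yes. Your timing would matter if you were calling vesicle retrieval clathrin-independent, because retrieval can stay nearly normal after transferrin uptake fails and drop only near 90% clathrin loss. That varies from lab to lab, so anyone scoring retrieval should check it against measured clathrin.

You are scoring only the exocytic rise after a very brief train, which even deep depletion doesn't reduce. Keep your staining and transferrin check, include matched cultures without Cre, and compare the rise between drug and vehicle. Go ahead on day four.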